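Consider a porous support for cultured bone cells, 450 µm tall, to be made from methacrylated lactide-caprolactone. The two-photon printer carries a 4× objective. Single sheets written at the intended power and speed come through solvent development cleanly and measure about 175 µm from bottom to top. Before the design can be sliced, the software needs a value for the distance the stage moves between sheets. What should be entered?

Most people would allow a modest overlap, enter about 140 µm, and turn up the laser if the part failed. Yet a lone sheet can suggest a distance some five times greater than a stack will tolerate. Sheets apparently meet through lightly cured fringes, which give way during development and leave a shrunken, misshapen or missing part. More power tends to add height without making it sound, and slower writing should not be expected to widen the limit.

Obtain the value from trial stacks instead. At exposures that single sheets withstand, write 100 × 100 × 450 µm blocks with spacings of 10–100 µm in 10 µm increments. Use the production hatch, substrate preparation and solvent routine. From side images, divide each developed height by 450 µm. Enter the greatest spacing that dependably gives an undistorted block with a ratio near one, remembering that very close sheets can overgrow. Then raise the scan speed to regain throughput, confirming that blocks remain intact.

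The fivefold figure has a narrow evidence base, so let your own blocks settle the number.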